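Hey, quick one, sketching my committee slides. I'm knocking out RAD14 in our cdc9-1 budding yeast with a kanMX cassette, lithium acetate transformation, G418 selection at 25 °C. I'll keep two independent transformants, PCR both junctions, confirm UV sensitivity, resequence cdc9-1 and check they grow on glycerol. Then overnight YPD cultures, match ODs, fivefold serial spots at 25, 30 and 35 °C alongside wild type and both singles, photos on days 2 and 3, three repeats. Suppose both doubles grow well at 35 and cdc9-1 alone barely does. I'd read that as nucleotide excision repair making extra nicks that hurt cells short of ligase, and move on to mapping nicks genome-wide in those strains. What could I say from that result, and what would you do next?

Growth of both doubles at 35 °C would be a convincing genetic observation. Resequencing excludes reversion of cdc9-1, junction PCR and UV sensitivity confirm the knockout, and growth on glycerol excludes petites. An unrelated suppressor remains possible, but two independent transformants selected at permissive temperature make that less likely. The larger uncertainty is the step from suppression to mechanism.

Cdc9 must seal roughly a hundred thousand Okazaki fragments in each S phase, whereas excision repair in unirradiated cells probably generates far fewer nicks. Removing that small burden might help a strain at its threshold, particularly if repair nicks are unusually harmful, but strong rescue would be surprising. The doubles must still be completing replication, which raises the possibility that they simply have more working ligase. A temperature-sensitive protein can be rescued by a modest increase in expression or stability, and resequencing would reveal neither.

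Moreover, deleting one gene does not implicate its whole pathway. The effect could reflect another function of Rad14 or an influence of the cassette on a neighboring gene, and both transformants would share either effect. UV sensitivity shows that repair is lost without showing that its loss causes the rescue. Nick mapping would not readily settle this, because both fewer incisions and better ligation predict fewer nicks, against a large replication background.

The slide could fairly say that deleting RAD14 suppresses the temperature sensitivity of cdc9-1, with repair-generated nicks as one untested explanation. The risk of misreading the mechanism is high enough to postpone mapping for two checks. First, delete RAD4 and, separately, RAD2 in cdc9-1 and repeat the spots, since blocking incision by other routes should also rescue. Second, compare Cdc9 protein by immunoblot in cdc9-1 and the doubles at 25 °C and after shifting to 35 °C. Shared rescue with unchanged ligase levels would justify mapping, whereas rescue confined to RAD14, or increased Cdc9, would point the project toward another mechanism, such as ligase regulation.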